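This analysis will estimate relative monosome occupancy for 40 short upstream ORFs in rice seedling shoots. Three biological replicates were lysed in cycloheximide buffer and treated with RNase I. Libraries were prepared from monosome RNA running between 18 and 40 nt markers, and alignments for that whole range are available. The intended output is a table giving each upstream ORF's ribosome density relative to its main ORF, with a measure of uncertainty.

We first considered whether size selection could distort the comparison. That concern applies to libraries restricted to about 27–36 nt, which omit the 21–25 nt footprints attributed to vacant A-sites and so probably undercount short uORFs. Our 18–40 nt libraries contain both populations. We will therefore use the standard density ratio without adjustment.

1. We will calibrate P-site offsets for each read length and confirm periodicity during routine quality control.
2. We will count short and long footprints together in each ORF, excluding positions where ORFs overlap.
3. We will divide each count by the number of codons counted, then divide uORF density by main-ORF density within each replicate.
4. We will tabulate the mean and range across replicates, flagging genes with sparse coverage.

Laboratories differ on whether short footprints cluster near start and stop codons, so our quality control plots will show their distribution in these samples. The calculation stands either way, because those reads are already counted. The table legend will give the size window and identify the values as monosome occupancy.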